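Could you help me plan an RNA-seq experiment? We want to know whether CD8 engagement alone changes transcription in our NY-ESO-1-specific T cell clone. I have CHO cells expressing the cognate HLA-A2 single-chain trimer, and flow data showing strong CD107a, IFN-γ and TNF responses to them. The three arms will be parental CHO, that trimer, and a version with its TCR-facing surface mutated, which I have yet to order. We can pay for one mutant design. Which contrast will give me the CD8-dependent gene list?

Your contrast is mutant versus parental CHO, but it is interpretable only if the mutant is silent. Otherwise, weak TCR signalling will fill your list with ordinary activation genes.

Spend the money on valine 152 to glutamate (V152E, mature-chain numbering). The well-known hotspot mutation K66A is a poorer bet because it may merely weaken recognition. It can also reduce trimer display even though the peptide is attached, leaving less ligand for CD8.

Before preparing libraries, sort V152E clones to the same high HLA-A2 level as wild type. Run a three-hour coculture and proceed only if all three of your flow markers sit at parental background. V152E has been shown to silence just two specificities, so yours needs this test. If it fails, postpone sequencing and screen other helix substitutions.

Next, subclone the mutation into a nonstimulatory trimer and confirm that it boosts responses to a little wild-type agonist on the same cell. Without that check, an empty gene list could simply mean lost CD8 function. Keep wild-type agonist out of the mutant arm you sequence.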